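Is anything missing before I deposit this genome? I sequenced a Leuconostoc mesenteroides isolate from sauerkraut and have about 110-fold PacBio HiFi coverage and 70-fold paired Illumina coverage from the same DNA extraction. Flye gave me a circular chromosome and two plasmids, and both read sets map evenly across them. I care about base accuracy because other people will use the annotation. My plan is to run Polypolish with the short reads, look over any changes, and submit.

Your plan is fine. An extra step pays off when the long reads are R9.4.1 nanopore. There, even a good hybrid assembly keeps errors that short-read polishing misses, probably because many lie in repeats, so you run medaka, accept a temporary rise in errors, and clean up with NextPolish. Your long reads are HiFi, however, so Flye has already built the repeats from reads that are both long and accurate. Medaka models nanopore errors and has no role here. Run Polypolish, check its edits against both read sets, and submit.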